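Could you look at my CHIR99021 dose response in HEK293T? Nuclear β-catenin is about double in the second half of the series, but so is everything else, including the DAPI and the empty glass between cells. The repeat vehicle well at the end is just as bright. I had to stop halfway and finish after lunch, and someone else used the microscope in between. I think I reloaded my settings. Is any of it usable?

Probably, but not as one raw series. Brighter DAPI, glass and vehicle point to an acquisition change, such as exposure, gain, lamp power or binning. Compare the metadata from either side of lunch, bearing in mind that manual lamp settings may not be recorded.

The best fix is to reimage everything in one sitting, assuming the cells are fixed. Keep them dark at 4°C in PBS, choose fresh fields, and set exposure on the brightest well.

Otherwise, subtract each image's cell-free background and express nuclear intensity as fold over the vehicle from the same session. Check that the halves join sensibly, and exclude saturated wells, which cannot be rescued. Avoid normalising to DAPI, since channels can shift differently. With only one afternoon vehicle well anchoring that half, treat any EC50 as provisional.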